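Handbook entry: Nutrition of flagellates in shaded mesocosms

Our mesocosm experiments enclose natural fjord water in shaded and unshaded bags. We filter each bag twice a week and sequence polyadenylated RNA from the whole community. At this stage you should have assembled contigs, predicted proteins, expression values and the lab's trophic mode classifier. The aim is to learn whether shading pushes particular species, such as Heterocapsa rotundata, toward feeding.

Most people would first bin the transcripts against one good database, classify the bins and bootstrap the reads. But a bin captures only transcripts resembling its reference, so missing references look like unexpressed genes in every bootstrap. Database choice alone can create or hide a shading response.

1. Choose at least two databases, such as EukProt and PhyloDB. This matters most. Add transcriptomes for missing fjord taxa, and record shared sources, because those make agreement less informative.
2. Search the proteins against each separately with identical settings, so that only the reference changes. Best hits above 90% identity are a workable but unvalidated starting point.
3. Build a Pfam expression profile for each species, sample and database. Keep the model's selected features, fill absent ones with zeros and apply the training scaler, so that inputs match what the model learned.
4. Classify only profiles passing the model's completeness rule, such as more than 800 expressed Pfams, because sparse bins give unreliable calls.
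5. When summarizing several samples from one bag and period, take the majority call within each database. Voting across databases would conceal conflicts.
6. Plot the calls side by side, marking disagreement separately from insufficient data. A response found with only one database is unresolved. Compare the bins' contigs and detected features to investigate.
7. Sum transcripts per million by KEGG pathway within each bin. Compare photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy across treatments. Phototrophs also use catabolic pathways, so these only suggest feeding.
8. Check even agreed calls against those sums and known biology, since both databases can mislead. An absence of mixotrophic calls does not exclude mixotrophy.

Report a predicted response only if it survives the database change and fits the pathways, and measure ingestion to confirm it. How often calls reverse is unknown, so check every species you report.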